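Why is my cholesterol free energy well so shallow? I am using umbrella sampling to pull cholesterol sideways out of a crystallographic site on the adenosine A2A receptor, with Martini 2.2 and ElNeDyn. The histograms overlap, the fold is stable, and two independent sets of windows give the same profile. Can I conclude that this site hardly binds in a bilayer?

First check that your windows still contain the crystallographic groove. ElNeDyn holds the backbone, so a bulky side chain can turn from the core toward the membrane and reshape the site. Umbrella sampling then converges nicely on the wrong surface.

Map the crystal structure to beads. For each bulky residue around the site, measure the distance x from its tip to a core backbone bead, and follow that distance in every window. If a residue settles outward although experimental structures and atomistic runs keep it inward, add V = ½k(x − x₀)². Use the mapped distance for x₀ and begin with k ≈ RT/σ², where σ is the atomistic standard deviation of x. Leave stable or naturally mobile residues free.

Rebuild the windows from the correct orientation, **keeping the restraint on during production sampling**. Adjust k only to recover the orientation, verify x, and report both profiles.

The evidence for this artifact comes from one position in one transporter family, so your receptor may be unaffected. If the groove is intact, the shallow well may be real.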